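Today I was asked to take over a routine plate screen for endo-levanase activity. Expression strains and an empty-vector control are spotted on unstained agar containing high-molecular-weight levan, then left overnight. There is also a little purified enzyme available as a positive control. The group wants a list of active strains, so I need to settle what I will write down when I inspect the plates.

I must count increased cloudiness, as well as clearing, as a possible positive. Concentrated enzyme can give a transparent centre with a turbid border, whereas an active strain may produce only turbidity, probably because digestion is less complete. Requiring strains to resemble the enzyme spot would therefore mislead me. I will log both zone types, then run melted plugs on a thin-layer chromatography plate, looking for a series of oligosaccharides that remote and empty-vector agar lack. These appearances are not established for every enzyme or levan, so the chromatogram will decide.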